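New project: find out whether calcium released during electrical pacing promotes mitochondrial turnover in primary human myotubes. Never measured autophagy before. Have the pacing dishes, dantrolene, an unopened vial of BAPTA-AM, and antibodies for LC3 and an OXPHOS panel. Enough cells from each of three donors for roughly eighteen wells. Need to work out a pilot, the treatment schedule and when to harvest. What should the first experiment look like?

First establish whether pacing increases autophagic flux, using one donor. Run unpaced, paced, and both with 10 µM dantrolene (added 30 minutes beforehand), each with and without 100 nM bafilomycin A1 for the final three hours. You'll need to buy this, as LC3 alone can't distinguish induction from blocked degradation.

At around day seven of differentiation, pace for three hours at 1 Hz, 2 ms and about 10 V, checking for twitching. Harvest immediately and at 24 hours, using the last two wells for CCCP with and without bafilomycin.

Blot LC3-II on a 15% gel, and don't boil the OXPHOS samples. Unchanged OXPHOS won't exclude turnover, so follow up with LC3 and mitochondrial colocalisation across donors. Save BAPTA-AM for then, remembering that both drugs also reduce contraction. The usual 10 µM BAPTA-AM can stall general autophagy in some cells, so try 5 µM and check that unpaced myotubes keep their flux before calling any effect mitophagy-specific.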